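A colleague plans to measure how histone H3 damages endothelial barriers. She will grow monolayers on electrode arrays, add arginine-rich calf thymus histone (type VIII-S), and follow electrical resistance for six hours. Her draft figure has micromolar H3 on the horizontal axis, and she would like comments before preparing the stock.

Most people would start by dividing the weighed mass by H3's molecular mass. That inflates the dose: tryptic LC-MS/MS finds mainly H4 and H2 variants in VIII-S, with little H3. Those other histones might account for any barrier damage.

She should run her lot on 15% SDS-PAGE against known amounts of purified core histones, confirming identities by LC-MS/MS. If it unexpectedly proves essentially pure H3, her axis can stay. If other histones are substantial, she should start by plotting mg/L of mixed core histones, and add pure H3 wells to answer her question.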